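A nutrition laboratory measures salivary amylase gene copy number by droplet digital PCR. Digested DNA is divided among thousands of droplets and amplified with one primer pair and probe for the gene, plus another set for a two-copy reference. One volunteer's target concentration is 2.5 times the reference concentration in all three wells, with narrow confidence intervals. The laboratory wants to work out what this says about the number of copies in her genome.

Declaring exactly five copies could leave one uncounted. Droplets turn positive only when their template amplifies. Suppose each genome has N target copies, of which d carry primer-site variants that abolish amplification. With G genomes present and both reference copies working, the ratio is

R = G(N − d)/(2G), so 2R = N − d.

Five intact copies and six with one silent both give 2.5. Additional wells sharpen R without revealing d. Report "five detected, six not excluded" until assays at other sites in the repeat, using non-overlapping primers and different references, agree.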